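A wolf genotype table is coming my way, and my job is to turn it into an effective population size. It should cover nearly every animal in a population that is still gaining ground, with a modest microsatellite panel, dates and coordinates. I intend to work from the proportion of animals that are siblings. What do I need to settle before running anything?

Wolf relatives live together, so field samples come in family clusters, and oversampled families pull a sibship estimate of Ne down. I therefore need to remove close kin sampled near each other.

My instinct is to define "near" generously, since fewer siblings should mean higher Ne. That instinct is wrong for densely sampled, expanding wolves: a 25 km limit gives an estimate about 40% below a 10 km limit. Removal within about one home range lands close to the demographic value, so distance is the setting I most need to get right.

I also need five-year cohorts and a relatedness cutoff for first-degree kin. I'll choose the cutoff from simulated families, starting at 0.45. If the field team has lifetime breeding records, I'll compare my result with the demographic Ne at each period's end. Pack counts are too rough to choose a distance by.

So I'll drop one member of each qualifying pair sampled within 10 km, keep the more distant relatives, and run each cohort in COLONY with full likelihood and monogamy.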